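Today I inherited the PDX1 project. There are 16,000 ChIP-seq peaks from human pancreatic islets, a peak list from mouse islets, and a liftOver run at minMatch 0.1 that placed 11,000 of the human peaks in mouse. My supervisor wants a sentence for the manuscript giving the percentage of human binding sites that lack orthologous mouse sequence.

Quoting the 5,000 failures would probably overstate it, perhaps about twofold, because these chains omit regions that other aligners find. That factor is poorly established, so I have to measure it. I will query every peak in the independently built Ensembl EPO alignment, on matching assemblies, accepting any with at least one base aligned to a mouse base. Even if EPO also places 11,000, they need not be the same 11,000. I will count only peaks that fail in both, divide by 16,000, and report that share as not alignable by either method.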